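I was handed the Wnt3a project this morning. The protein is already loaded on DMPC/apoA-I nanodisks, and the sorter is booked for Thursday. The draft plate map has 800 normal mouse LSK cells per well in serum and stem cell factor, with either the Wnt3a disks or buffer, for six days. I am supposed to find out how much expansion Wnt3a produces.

That map would credit Wnt3a with whatever the disks do. Empty disks can raise total and LSK counts without detectably stabilizing β-catenin, and HDL's suppressive effect in fat-fed mice doesn't predict my cultures. I'll add empty disks matched for lipid composition, lipid and apoA-I dose, residual detergent and feeding. My LSK number will be viable cells times their LSK fraction. Within each sort, empty divided by buffer gives the carrier effect, and loaded divided by empty gives Wnt3a's addition. The evidence is thin, so I'll measure both across independent sorts.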